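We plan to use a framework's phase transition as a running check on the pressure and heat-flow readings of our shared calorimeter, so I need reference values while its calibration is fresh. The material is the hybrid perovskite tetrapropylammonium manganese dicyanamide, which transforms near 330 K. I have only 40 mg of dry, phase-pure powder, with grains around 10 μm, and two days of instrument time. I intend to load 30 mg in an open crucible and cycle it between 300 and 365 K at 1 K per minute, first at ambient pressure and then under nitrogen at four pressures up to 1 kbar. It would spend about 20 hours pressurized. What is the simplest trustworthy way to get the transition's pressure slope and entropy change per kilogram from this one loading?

The usual method takes the slope from transition temperature against pressure and the entropy from the ambient-pressure peak. Several things could undermine it here.

The transition could leave the scan window. There is 365 − 330 = 35 K of headroom, so a slope approaching 35 K per kbar would cut off the last peak. Soft frameworks can shift by tens of kelvin per kbar, but ascending pressure steps would reveal this in time to lower the final one.

Time and signal look adequate. Each cycle takes 2 × 65 K ÷ 1 K per minute = 130 minutes, so two cycles at four pressures take 8 × 130 = 1,040 minutes, within the 20 hours. Thermal lag should be small for 30 mg at this rate, and using heating onsets throughout avoids mixing the two hysteresis branches.

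Nitrogen might also do more than transmit pressure. Bulky tetrapropylammonium ions occupy the cages, which argues against uptake, but does not exclude it in a flexible, disordered phase at 1 kbar. The crucible is open, the grains are fine and the exposure is long. If one phase absorbed more gas, both the transition temperature and its heat would change, and the reference values could depend on exposure history. A fresh calibration would not reveal this, and the effect could later be mistaken for instrument drift.

The best plan is to keep the single loading, discard the first ambient cycle, and run duplicate cycles at each pressure. Fit heating onset against measured pressure for the slope. For entropy per kilogram, integrate baseline-subtracted heat flow divided by absolute temperature over time, then divide by the sample mass in kilograms, using the ambient result as the reference.

Two precautions fit the schedule. Repeat the lowest elevated pressure after the highest, and after venting, promptly reweigh the sample and repeat the ambient cycle. A nearly linear, positive slope with reproducible onsets, areas and mass is likely, though not assured. That outcome would justify adopting the values for this protocol under nitrogen, although rapid, reversible uptake would remain possible. If the repeats disagree, only the initial ambient values should be retained.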